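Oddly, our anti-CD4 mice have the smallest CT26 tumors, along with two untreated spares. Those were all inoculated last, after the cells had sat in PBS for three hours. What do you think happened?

Most likely the cells deteriorated during three hours in PBS, so the last mice received fewer viable cells. The untreated spares are the clue, since they share the delay and the small tumors but never had antibody. Settling or clumping could have lowered the dose further.

Anti-CD4 can also slow CT26 by removing Tregs, so there may be a real effect underneath. However, treatment and injection order are confounded, and two spares can't separate them.

Plot tumor size against injection order, especially within the other groups. A downward trend, or tumors that were already lagging before antibody began, points to the inoculum. Normal establishment followed by regression would favor an immune effect. You can also hold cells in PBS under the same conditions and plate equal volumes at zero and three hours. Compare attachment and growth, because trypan blue misses cells that are damaged but still intact.

I'd repeat anti-CD4 against isotype with eight to ten mice each. Keep cells on ice, mix before loading each syringe, and inject within 30 to 60 minutes, harvesting in batches if needed. Randomize after inoculation, or alternate between groups if depletion starts beforehand. If the difference survives, check tumor Tregs and add CD8 co-depletion to test whether you've released a CD8 response.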